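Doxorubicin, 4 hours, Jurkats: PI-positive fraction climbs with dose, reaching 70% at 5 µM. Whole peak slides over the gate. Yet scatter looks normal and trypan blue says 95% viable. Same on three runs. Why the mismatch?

You're almost certainly seeing doxorubicin's own fluorescence. It enters live cells, is excited at 488 nm and emits in the PI channel, so the whole peak slides with dose on every run. Real death gives a separate, much brighter population. The trypan result is believable, as four hours is early for these cells to lose membrane integrity.

To confirm, run treated cells without PI at the same settings. If the shift remains, it's the drug.

For the next run:

- Switch to DAPI at about 0.5 µg/mL off the violet laser. If you lack that laser or need to fix, use a near-infrared fixable viability dye off the red laser.
- Include a drug-only tube at each dose, plus a mix of live and heat-killed cells to place the gate. Treat that mix with doxorubicin too, since it can dim DNA dyes.
- Check the drug-only tubes in every channel you use, since changing lasers may not remove all the background. If the viability channel still shifts, set each dose's gate on a stained mix given that same dose.
- For apoptosis, add annexin V-APC in calcium-containing binding buffer, and include 16 to 24 hours, when death should be clearer. Avoid PE and PerCP conjugates, which overlap with the drug.

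Washing won't reliably remove the background, because much of the drug is bound to DNA. You may be able to estimate death from your existing files if a distinct PI-bright population sits above the shifted peak, but don't report the 70% as dead.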